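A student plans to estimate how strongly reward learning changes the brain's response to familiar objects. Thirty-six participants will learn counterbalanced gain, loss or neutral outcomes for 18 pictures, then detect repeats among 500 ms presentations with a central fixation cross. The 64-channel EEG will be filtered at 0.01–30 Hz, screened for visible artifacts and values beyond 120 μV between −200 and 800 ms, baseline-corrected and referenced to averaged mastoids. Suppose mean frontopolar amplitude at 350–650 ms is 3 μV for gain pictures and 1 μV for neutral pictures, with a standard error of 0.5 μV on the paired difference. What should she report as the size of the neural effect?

Threshold rejection works best on large, brief artifacts, and averaging assumes that whatever survives is unrelated to condition. Frontopolar electrodes referenced to the mastoids sit close enough to the eyes that both assumptions deserve a look.

Blinks fit the method well. They typically reach roughly 100 to 200 μV there and have an obvious shape, so the threshold and visual screening together should remove nearly all of them. To produce 2 μV, missed blinks averaging 20 μV across the window would have to occur on about ten percentage points more gain trials than neutral trials. That is unlikely after inspection.

Small gaze shifts can pass screening. At roughly 5 μV per degree, a vertical difference approaching half a degree would be enough. However, it would need a consistent direction across trials and participants, tied to learned value. Her fixation cross discourages movement, counterbalancing equates the pictures' features across outcomes, and repeat detection gives no reason to look higher for gain pictures. Residual movements should therefore mainly add noise. Plotting the same contrast in a vertical eye channel, if recorded, is an easy confirmation, since an ocular source would reverse polarity below the eye.

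She should report a gain-minus-neutral difference of 2 μV at frontopolar sites over 350–650 ms, with a 95% confidence interval of about 1.0 to 3.0 μV, t(35) = 4.0. The paired differences have a standard deviation of 3 μV, giving a standardized effect, dz, of about 0.67. She should avoid calling it a threefold response, because that ratio depends on the baseline and reference.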